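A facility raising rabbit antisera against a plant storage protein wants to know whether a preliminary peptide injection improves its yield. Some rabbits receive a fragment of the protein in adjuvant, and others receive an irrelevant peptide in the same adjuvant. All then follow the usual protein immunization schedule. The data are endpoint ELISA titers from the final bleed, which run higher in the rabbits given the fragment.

Let A be the mean log10 titer after adjuvant-only priming and protein immunization. Each peptide adds its own effect, so the fragment gives T = A + t and the irrelevant peptide gives C = A + c. Subtracting yields T − C = t − c, which equals t only when c is zero.

Yet c can be around −0.5, a threefold drop, despite no homology or early immune response. The evidence is narrow and comes from mice, so measure c in rabbits by including a concurrent adjuvant-only group. Estimate t = T − A and c = C − A with Tukey intervals. Enhancement requires T to exceed both A and C.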